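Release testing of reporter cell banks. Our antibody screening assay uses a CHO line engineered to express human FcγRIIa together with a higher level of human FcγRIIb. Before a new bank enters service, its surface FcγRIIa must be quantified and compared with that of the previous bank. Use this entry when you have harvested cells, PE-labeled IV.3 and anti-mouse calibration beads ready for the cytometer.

The excess FcγRIIb on this line matters, because enough IV.3 to saturate FcγRIIa also labels FcγRIIb. Straightforward staining could pass a bank that has lost IIa, while diluting IV.3 would undercount it.

1. Put washed cells on ice in azide buffer to stabilize surface receptor numbers.
2. Add a validated Fc block, such as Human TruStain FcX. This limits only Fc-mediated binding.
3. In every counting tube, cover FcγRIIb with unlabeled 2B6 N297Q at 10 µg/mL for about 15 minutes. Being aglycosylated, its Fc binds the receptors poorly.
4. Add saturating IV.3 for about 20 minutes without washing, so the blocker stays present. Then wash cold.
5. Stain beads at that IV.3 concentration, fit log capacity against log fluorescence, and subtract converted fluorescence-minus-one background from converted cell signals. Record antibody-binding sites, since binding can be bivalent.
6. Confirm performance locally, because laboratories disagree about this cross-reaction. In human blood, 2B6 should silence B cells and spare monocytes. On the line, titrate 2B6 until the signal stops falling, and check that Fc block does not compete.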